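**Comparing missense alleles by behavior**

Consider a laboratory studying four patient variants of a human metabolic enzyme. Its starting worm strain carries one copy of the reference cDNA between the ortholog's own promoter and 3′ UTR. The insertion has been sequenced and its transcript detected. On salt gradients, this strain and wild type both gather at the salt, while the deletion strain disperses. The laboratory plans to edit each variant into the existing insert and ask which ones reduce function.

The plan is sound. A correctly inserted, transcribed cDNA with native flanks can sometimes behave like a null even though its protein can substitute at single copy. PTEN at daf-18 has this difficulty, and the remedy there is native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the selection cassette kept downstream. That concern arises when the reference sequence fails to rescue. Here the reference strain seeks salt as wild type does, so expression is already adequate for the assay. Proceed with the existing design.

1. Introduce each variant into the reference insert and confirm it by sequencing. Leave all regulatory sequences alone so that differences can be attributed to the coding change.

2. Make a known inactive variant in the same way. It should resemble the null, confirming that rescue depends on enzyme activity.

3. Check that the deletion strain matches the reference apart from the human sequence. If it does not, make a null with the same guide and homology arms.

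4. Prepare assay plates by allowing a gradient to develop overnight from a 50 mM NaCl plug.

5. Place 100–200 adults on each plate and allow 40 minutes. Run several plates each of wild type, null, reference, inactive control and variants on the same day.

6. Count the animals in the salt zone, A, and the control zone, B, and calculate (A−B)/(A+B). Treat each plate as one replicate.

7. Confirm that the reference and null remain separated by much more than the variation among plates. This interval is the range over which loss of function can be measured.

8. Compare each variant with the reference human strain. An index near the null indicates severe impairment, and a reproducibly intermediate index indicates partial function. An index near the reference means that this assay detects no defect.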